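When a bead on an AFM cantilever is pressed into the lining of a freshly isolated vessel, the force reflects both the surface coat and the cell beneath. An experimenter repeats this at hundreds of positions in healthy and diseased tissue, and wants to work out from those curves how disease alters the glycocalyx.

Separate covered from bare sites before averaging any lengths. Suppose a fraction f carries a brush of length L. The remainder, stiffening under load, mimics a stiff cell with a short brush of false length S. The pooled mean is fL + (1 − f)S, which drops with f even when L is constant.

To recover both unknowns, cluster log fitted length and log deep modulus with a two-Gaussian mixture, verifying that the groups are distinct. The long, soft group's share estimates f, and its geometric mean length estimates L. Report each separately.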